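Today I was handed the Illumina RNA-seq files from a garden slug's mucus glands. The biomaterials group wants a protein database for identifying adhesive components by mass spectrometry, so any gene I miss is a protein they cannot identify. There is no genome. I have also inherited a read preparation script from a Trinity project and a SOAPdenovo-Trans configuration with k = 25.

That script probably trims lightly, which helps Trinity or Trans-ABySS a little but could halve my BUSCO recovery with this configuration. I'll run Rcorrector instead, then clip adapters in Trimmomatic and apply SLIDINGWINDOW:4:15 and MINLEN:30. If a quarter of my reads disappear, I won't relax anything. Once reads are that clean, SOAPdenovo-Trans can rival or overtake Trinity at k = 21 or with multiple k-mers, so I'll score all three with BUSCO. The trimming evidence comes from plants, so I'll also assemble lightly trimmed slug reads as a check.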